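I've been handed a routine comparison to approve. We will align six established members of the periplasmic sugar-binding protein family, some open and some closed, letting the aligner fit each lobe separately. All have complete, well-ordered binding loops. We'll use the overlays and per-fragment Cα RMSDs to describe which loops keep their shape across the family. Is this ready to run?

Missing loop coordinates would be the first thing to ask about, but these models are complete there. I do notice that we measure resemblance after moving parts independently. That conceals overall arrangement, and since unrelated proteins also share small motifs, it makes decoys look like homologs. If I were deciding ancestry, I would keep the matches and score them with one rigid fit.

That error needs a candidate whose relatedness is in question, however, and all six are known relatives. We are asking about local shape, a purpose for which bent superpositions work well. A single fit would mix the opening of the cleft into the loop differences that we want to see.

It is ready. I'll run the flexible alignments as written and report the overlays and per-fragment RMSDs as measures of local similarity.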